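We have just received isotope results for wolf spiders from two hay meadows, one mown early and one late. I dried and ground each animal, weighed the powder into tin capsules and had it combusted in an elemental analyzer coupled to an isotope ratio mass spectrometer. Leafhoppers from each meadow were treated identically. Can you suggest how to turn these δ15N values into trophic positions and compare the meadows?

You can use the familiar baseline calculation. Spiders need their own term when trophic position comes from the δ15N gap between glutamic acid and phenylalanine, which they seem to widen by just 1.9‰ against the usual 7.6‰. Combusting whole-animal powder gives bulk δ15N, so neither that term nor the associated 0.75-level correction applies.

Start by averaging the leafhopper values within each meadow, since soils and fertilizer can shift the baseline between fields. Then calculate this for every spider:

Trophic position = 2 + (δ15N_spider − δ15N_local leafhoppers)/E

Here, E is the bulk enrichment per step, conventionally 3.4‰. It varies with diet and consumer, so repeat the calculation with values from about 2 to 4‰ and report how much the answer moves.

Compare the meadow means, including baseline uncertainty in your intervals. If the spiders also eat many springtails, sample those to see whether leafhoppers represent the food base adequately. With one meadow per schedule, you can describe a difference but cannot attribute it to mowing.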